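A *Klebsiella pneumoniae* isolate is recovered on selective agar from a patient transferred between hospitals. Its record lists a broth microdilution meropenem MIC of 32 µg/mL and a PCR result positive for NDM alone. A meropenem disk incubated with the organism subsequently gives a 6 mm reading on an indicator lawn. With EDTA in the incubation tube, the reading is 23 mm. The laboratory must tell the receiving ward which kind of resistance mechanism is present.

Paired inactivation tests can mislead when a susceptible organism with a weak serine enzyme exhausts the disk through sheer cell numbers. That concern arises when resistance or a matching gene has not been shown. This isolate is resistant at the standard inoculum and carries NDM, a metallo-β-lactamase, so the tests are performed and read in the ordinary way.

1. Suspend a 1 µL loopful of fresh growth in each of two tubes containing 2 mL of tryptic soy broth. The plain tube is the mCIM. The eCIM tube also contains 20 µL of 0.5 M EDTA, giving about 5 mM, to bind the zinc that metalloenzymes require.
2. Immerse a 10 µg meropenem disk in each tube and incubate for four hours at 35 °C in air. Process positive and negative controls alongside.
3. Shortly before incubation ends, spread a 0.5 McFarland suspension of *E. coli* ATCC 25922 on Mueller-Hinton agar and let the surface dry.
4. Drain the disks, place them on the lawn, and incubate for 18 to 24 hours at 35 °C.
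5. Verify the controls and read the mCIM. A zone of 6 to 15 mm is positive, as is one of 16 to 18 mm containing pinpoint colonies. A clear zone of at least 19 mm is negative. Other patterns are indeterminate.
6. If the mCIM is positive, subtract its diameter from the eCIM diameter. An increase of at least 5 mm indicates a metallo-β-lactamase.

Here the mCIM is positive and the increase is 23 − 6 = 17 mm. Report carbapenem-resistant *K. pneumoniae* producing an NDM metallo-β-lactamase, notify infection prevention, and continue contact precautions. The MIC, gene and zones agree, so the report needs no additional inhibitor testing or sequencing.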